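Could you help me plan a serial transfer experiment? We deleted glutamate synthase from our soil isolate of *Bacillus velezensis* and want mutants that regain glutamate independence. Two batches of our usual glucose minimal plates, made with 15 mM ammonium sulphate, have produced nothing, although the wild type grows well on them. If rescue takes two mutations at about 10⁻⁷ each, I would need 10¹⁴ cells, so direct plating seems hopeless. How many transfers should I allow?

Hold off on transfers and give the cells much more ammonium. An improvised pathway starts out inefficient, and your calculation assumes that single mutants cannot grow, which may be true only on your present agar. Compare four media: your own, one with 134 mM ammonium sulphate, one with 74 mM urea added, and one with both changes. Plate around 10⁷ washed cells on each and allow eight days or more. These amounts come from *B. subtilis*, so confirm that your wild type tolerates them. Consider rarity only after the high-ammonium plates also fail.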